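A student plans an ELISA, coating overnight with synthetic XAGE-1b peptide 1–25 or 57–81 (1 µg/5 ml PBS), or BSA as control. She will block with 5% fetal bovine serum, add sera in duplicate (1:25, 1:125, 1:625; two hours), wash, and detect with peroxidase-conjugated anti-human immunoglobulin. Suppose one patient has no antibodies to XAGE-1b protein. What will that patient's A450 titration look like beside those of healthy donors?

Passive coating was developed for whole proteins, so let's ask whether these peptides behave similarly. At 25 residues they are generally long enough to adsorb and display linear epitopes, although 0.2 µg/ml is a light coat. Poor coating would weaken a true positive, but would not make our negative patient positive.

Peptides also expose ends and conformations absent from the intact protein, which unrelated antibodies might recognise. To change our answer, this patient would need enough of those antibodies to rise above the donor range across dilutions. That can happen occasionally, but nothing here suggests it, and ordinary weak binding occurs in donors too.

We might also see antibodies against bovine proteins in the blocker. Every well receives that blocker, however, so these would raise the BSA control along with the peptide wells and would not look peptide-specific.

We should therefore expect a low curve overlapping those of the healthy donors for both peptides. Background A450 will be highest at 1:25 and fall towards the blank through 1:125 and 1:625, with little difference between peptide and BSA wells. She should score the patient as seronegative.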